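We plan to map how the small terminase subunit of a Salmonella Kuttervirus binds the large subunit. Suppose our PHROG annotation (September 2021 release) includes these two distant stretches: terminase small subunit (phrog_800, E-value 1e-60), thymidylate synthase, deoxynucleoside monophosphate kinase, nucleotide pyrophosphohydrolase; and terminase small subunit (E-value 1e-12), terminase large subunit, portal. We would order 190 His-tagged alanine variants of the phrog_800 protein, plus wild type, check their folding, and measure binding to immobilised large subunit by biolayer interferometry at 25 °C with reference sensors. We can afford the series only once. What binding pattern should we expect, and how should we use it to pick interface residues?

The pattern you get depends first on which protein goes into the tubes, and your annotation offers two small subunits where a phage normally needs one. The E-value of 1e-60 shows that the first protein belongs to phrog_800, but says nothing about whether that family was named correctly. Family labels are propagated from annotated members, so one mistake can be inherited with excellent scores. The other match, at 1e-12, is still convincing, and small terminases diverge quickly.

Gene context separates them. The weaker hit sits beside the large subunit and portal, in the classic packaging order. The phrog_800 gene sits among nucleotide metabolism genes. Kutterviruses carry modified thymine bases, and a thymidylate synthase homologue, a monophosphate kinase and a pyrophosphohydrolase are what you would expect for supplying the precursor. The phrog_800 protein could well be an enzyme in that pathway, although that assignment is my inference. Small subunits can lie far from their partners, but there is little reason to invoke that with a candidate already in the usual place.

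If you made the phrog_800 series, the proteins could purify well and pass every folding check, since those tests do not establish function. At the sensor, wild type and variants would most likely give little specific binding. Reference sensors would remove drift and sticking to the surface, but would leave any nonspecific adhesion to the large subunit itself. Substitutions that changed charge or aggregation could then look like interface residues, and your only series would be spent.

The risk of scanning the wrong protein is too high to place this order. Express both wild-type candidates first and test them against the large subunit, expecting the adjacent gene to be the partner. Order the scan of that protein only once it gives reproducible, concentration-dependent binding, since even genuine terminase pairs can associate weakly. You should then see most variants behave like wild type, and can pick as interface candidates the few that lose binding while keeping their fold and oligomeric state.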